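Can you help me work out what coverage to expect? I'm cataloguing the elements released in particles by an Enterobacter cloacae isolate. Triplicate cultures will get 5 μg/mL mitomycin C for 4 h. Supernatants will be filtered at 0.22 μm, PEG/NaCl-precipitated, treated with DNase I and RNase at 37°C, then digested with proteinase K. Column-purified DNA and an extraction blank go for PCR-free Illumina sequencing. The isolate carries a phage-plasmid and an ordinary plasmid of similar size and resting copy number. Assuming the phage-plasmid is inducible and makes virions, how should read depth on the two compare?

Depth in this preparation reflects how much of each sequence is protected inside particles. Filtration removes cells, PEG concentrates virions, and DNase destroys most of the free DNA released by lysis. An induced phage-plasmid replicates and packages its own genome, giving very roughly tens to hundreds of protected copies per productive cell. The ordinary plasmid spills out unprotected, so its similar resting copy number counts for little.

Could the ordinary plasmid catch up through incomplete digestion or accidental packaging? Digestion would have to fail badly, or the plasmid would need an efficient packaging signal, and nothing here suggests either. Generalized transducing particles are normally a small minority of virions, and their contents are spread across the host genome. Both routes should therefore contribute only a low background. Chromosomal depth away from any prophages will show you that level, while the extraction blank identifies reagent DNA. Other induced prophages may take a share of the reads, but that lowers depth on both plasmids equally.

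Expect deep, nearly continuous coverage across the phage-plasmid in all three replicates, with the ordinary plasmid showing sparse or shallow coverage near the chromosomal background, allowing for copy number. As a rough estimate, the phage-plasmid should be a hundredfold to several thousandfold deeper, with the exact ratio depending on induction and DNase efficiency.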